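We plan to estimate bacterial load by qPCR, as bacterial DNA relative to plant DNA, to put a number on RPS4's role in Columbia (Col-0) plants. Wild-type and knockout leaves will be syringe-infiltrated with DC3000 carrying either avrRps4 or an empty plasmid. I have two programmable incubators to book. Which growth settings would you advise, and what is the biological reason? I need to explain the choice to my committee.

Grow and infect at 22°C and 24°C, matching light and humidity. The cooler setting alone hides RPS4's role: the knockout resists normally there but is fully susceptible at 24°C, where wild type holds. SNC1 supplies part of the cool-temperature backup, and the rest is unexplained. Warming may reduce SNC1 activity, but why the backup fails is not established. Laboratories' results also differ, so confirm the shift, repeating with incubators swapped. Calculate protection as empty-plasmid log load minus avrRps4 log load. If the shift holds, take your estimate from 24°C and report both.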